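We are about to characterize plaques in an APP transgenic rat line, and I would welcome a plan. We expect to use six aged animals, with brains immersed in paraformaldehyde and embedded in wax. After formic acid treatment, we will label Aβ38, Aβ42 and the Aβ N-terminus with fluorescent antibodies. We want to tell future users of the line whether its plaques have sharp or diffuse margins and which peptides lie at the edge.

All your margins would be seen through a single fixative. In NL-G-F knock-in mice, paraformaldehyde gives a diffuse rim of Aβ38 and N-terminal staining, while Bouin's fluid gives compact plaques. Aβ42 staining alone hides this. The effect is not established in rats, so test yours.

Perfuse with PBS and immerse one hemisphere in 4% paraformaldehyde and the other in Bouin's, whose picric acid is explosive if it dries. Start from the mouse conditions of one day's fixation, matched embedding, 6 µm sections and four minutes in 98% formic acid. Apply all your labels and compare margins and Aβ38 signal at identical settings.

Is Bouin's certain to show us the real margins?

No. It may change nothing in rats, and even in mice nobody knows which appearance is real. A crisp edge could mean that loose Aβ was extracted or masked. The pairing tells you whether your description depends on the fixative.

If the halves agree across rats, stay with paraformaldehyde. If they disagree, publish both appearances as fixative-dependent and keep every group comparison within one fixative.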